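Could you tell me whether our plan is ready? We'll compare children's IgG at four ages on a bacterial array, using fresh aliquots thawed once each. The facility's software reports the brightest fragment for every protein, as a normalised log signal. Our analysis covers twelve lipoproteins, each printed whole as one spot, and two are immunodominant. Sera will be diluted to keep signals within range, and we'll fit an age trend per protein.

Repeated thawing is the usual concern with stored sera, but your single-use aliquots take care of that.

The software's rule caught my eye, because reporting only the strongest of several signals can hide movement in the rest. On these arrays, a fragment that is bright from the outset may hold a protein's score steady while antibodies to its other fragments increase.

For that to happen, though, there must be other fragments to throw away. Each of your proteins supplies one value, so its maximum and its mean are the same number, even for the two immunodominant ones. Use the facility's output as it stands and fit your twelve trends.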